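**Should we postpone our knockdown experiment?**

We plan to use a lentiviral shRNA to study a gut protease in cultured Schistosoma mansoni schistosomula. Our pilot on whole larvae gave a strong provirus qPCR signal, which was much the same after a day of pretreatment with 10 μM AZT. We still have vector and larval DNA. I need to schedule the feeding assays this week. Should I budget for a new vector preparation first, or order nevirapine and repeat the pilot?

The customary test is to demand that an antiretroviral suppress the signal, but in intact schistosomula that can make a working vector look useless. Expect treated larvae to read about as high as untreated ones, or higher, even when sequencing supports integration. Nevirapine can behave the same way despite needing no activation, so buying it is unlikely to settle anything.

Make your feeding assays conditional on these checks, especially the first and third.

1. Split DNase-treated vector and heat half at 65°C for two hours. Give larvae equal doses, then measure early and late cDNA at 24–48 hours. The heated arm should be close to background.
2. Preamplify between the vector and abundant host retrotransposons with two independent anchor sets, then run vector-specific qPCR. Relative provirus equals preamplified copies divided by copies in equally diluted, unamplified DNA. The active arm should be clearly higher.
3. Sequence vector–genome junctions, since heating cannot rule out DNA brought in by intact particles. Accept reads containing the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Deduplicate them and merge sites within 250 bases.
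4. List separately the junctions where the long terminal repeat's terminal CA abuts worm DNA. Expect only a small minority to bear this mark of integrase. The remainder may include artifacts or recombination.

If heating removes the signal and authentic junctions are present, keep your stock. Measure the protease transcript against a control shRNA before interpreting feeding, because integration does not establish expression. If the signal survives heating or junctions are missing, investigate plasmid carryover or unintegrated DNA first.

The evidence for drug insensitivity comes from a single laboratory, its mechanism is untested, and slight inhibition remains possible. You can keep an exploratory drug arm and try the same stocks on mammalian cells, although inhibition there proves only that the reagents work.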